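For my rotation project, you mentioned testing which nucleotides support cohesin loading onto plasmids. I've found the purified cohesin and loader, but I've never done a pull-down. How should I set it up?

Load cohesin onto plasmid in solution, capture it on beads, and wash with high salt to remove loosely bound DNA. The plasmid left is your readout. First check which tag is on cohesin and absent from the loader, since that determines your beads.

Mix 20 µl reactions on ice with 100 nM cohesin, 100 nM loader and 3 nM circular plasmid (about 120 ng for 3 kb). A good starting buffer is 35 mM Tris pH 7.5, 50 mM NaCl, 1 mM MgCl2, 1 mM TCEP, 10% glycerol and 0.003% Tween-20. Count the salt from your protein stocks, because excess inhibits loading. Add 0.5 mM ATP and incubate for an hour at 30°C for yeast proteins or 37°C for human.

Stop with 500 µl cold Tris buffer containing 500 mM NaCl, 10 mM EDTA and 0.1% Triton. Rotate with about 20 µl of prewashed magnetic bead slurry for two hours at 4°C. Wash three times with 1 ml at 750 mM NaCl and once at 100 mM, never letting the beads dry. Change tubes at the last wash to leave stuck DNA behind. Digest in 15 µl of 0.5% SDS and 0.5 mg/ml proteinase K for 20 minutes at 50°C, then run the liquid on 1% agarose beside 2, 10 and 25% of the input and stain with SYBR Gold.

For your first attempt, run just the complete reaction and three controls lacking ATP, loader or cohesin. Recovering 10 to 20% with an almost empty no-cohesin lane would be good. If everything is blank, check cohesin capture on a protein gel. Confirm entrapment by cutting the plasmid once on the washed beads, which should release it.

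Then compare no nucleotide, ATP, ADP, ATPγS and AMP-PNP at 0.5 mM in three independent experiments. Without hydrolysis, cohesin and loader can enclose DNA in an intermediate that looks loaded after cold washes, even in the cutting test. To remove it, split every sample after the high-salt washes and hold in nucleotide-free 750 mM NaCl buffer for an hour, half at 32°C and half on ice, then wash again. The cold half gives total entrapment and the warm half estimates completed loading. The time may need adjusting for your proteins, so check that the ATP signal persists while any analogue signal falls and levels off. Remember that ATPγS hydrolyzes slowly, and either analogue can fail simply by mimicking ATP poorly.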